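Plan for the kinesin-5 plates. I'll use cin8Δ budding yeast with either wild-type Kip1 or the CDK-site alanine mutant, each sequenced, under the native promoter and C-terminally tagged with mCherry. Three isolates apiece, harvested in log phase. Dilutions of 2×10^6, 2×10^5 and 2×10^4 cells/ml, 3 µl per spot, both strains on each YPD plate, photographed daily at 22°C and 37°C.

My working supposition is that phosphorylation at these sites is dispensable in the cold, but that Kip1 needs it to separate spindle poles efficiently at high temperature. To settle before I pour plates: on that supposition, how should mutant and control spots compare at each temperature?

Cin8 and Kip1 share the job of separating spindle poles, and cells need at least one of them. Deleting CIN8 therefore makes growth depend on the Kip1 you supply, so a substantial loss of its function should show on a plate. Your spots will receive about 6,000, 600 and 60 cells, enough to reveal both poor survival and small colonies.

The mCherry tag could weaken Kip1 and exaggerate the effect of the alanines. However, both proteins carry it, and the control shows directly whether tagged Kip1 supports growth. To mislead you, the tag would have to be tolerated by the wild type yet create a defect in an otherwise healthy mutant. That is possible, but nothing here suggests it, and it does not change the prediction.

The control's own heat tolerance deserves more attention, because cin8Δ cells are often temperature sensitive even with normal Kip1, to a degree that depends on the background. Moderate slowing still leaves a readable comparison. Only near-complete failure at 37°C would hide the difference, and you would see that on the same plate. Unless you already know that your parent grows at 37°C, extra plates at 33°C and 35°C are cheap insurance.

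On your supposition, mutant and control should look alike at 22°C, with growth through the same dilutions and similar colony sizes. At 37°C the mutant should grow clearly worse than the control in all three isolates, giving a thin or absent patch at the highest density and tiny colonies or none in the dilute spots. Judge it against the control on that plate, and use the early photographs, since slow growers can catch up. That pattern would support a heat-dependent need for these sites, although attributing it specifically to pole separation would take spindle imaging.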